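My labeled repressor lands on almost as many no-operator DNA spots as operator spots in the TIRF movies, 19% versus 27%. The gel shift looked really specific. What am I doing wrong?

My best bet is that you're counting brief nonspecific visits along with operator binding. Repressors bind any DNA weakly, but those complexes fall apart in a gel or are soaked up by competitor. If a spot scores whenever a protein lands, the two DNAs can look alike, because specificity often lies mainly in how long it stays. Compare dwell times and the fraction of time bound in your existing movies.

Next, score DNA-free positions the same way. If they also approach 19%, you have surface sticking or chance overlap. Use fresh PEG coverslips, add 0.1 mg/mL BSA and 0.01% Tween-20, and tighten the colocalization radius as far as your channel registration allows.

If those positions are clean, match the gel shift buffer, including its competitor, and try 0.1 to 1 nM repressor. If needed, go to 100 to 150 mM KCl with about 10 µg/mL poly(dI-dC).

Long events that persist on control DNA suggest a labeling problem or an operator-like sequence. Repeat the gel shift with the labeled protein and both actual TIRF DNAs. Unusually bright spots suggest aggregates, which gel filtration should remove, while selectivity lost on labeling calls for a more hydrophilic dye or another labeling site. With some dye pairs, the DNA's dye may attract the protein's label. To check, put a restriction site beside that dye and see whether cutting it off after mapping reduces control binding. If the control binds even with no dyes present, change its sequence.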